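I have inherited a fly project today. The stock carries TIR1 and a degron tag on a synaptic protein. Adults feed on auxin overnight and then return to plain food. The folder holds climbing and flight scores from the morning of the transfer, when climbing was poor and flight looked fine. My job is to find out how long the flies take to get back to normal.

I am tempted to follow climbing alone, but flight may simply respond more slowly. Protein can stay low for days after auxin ends, so flight could fail while climbing improves. First I will time each behaviour's decline under continuous auxin in adults, staggering starts so that ages match at testing. Then I will measure protein after the overnight feed. If the whole period of low protein exceeds flight's onset delay, I should anticipate a late decline. I will score both behaviours at transfer and 24 and 48 hours later against age-matched controls.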